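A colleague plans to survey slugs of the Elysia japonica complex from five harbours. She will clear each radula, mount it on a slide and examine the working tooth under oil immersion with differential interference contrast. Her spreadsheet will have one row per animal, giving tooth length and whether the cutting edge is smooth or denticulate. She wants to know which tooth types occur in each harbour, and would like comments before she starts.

Reading one tooth under a light microscope is the customary approach, but it cannot support an entry of "smooth". Fine denticles are hard or impossible to see that way. A sharper picture of the same tooth would not be enough either, because in Elysia aowthai, which belongs to this complex, smooth and finely denticulate edges can occur in one radula. An older tooth can have denticles while the working tooth looks smooth, although that arrangement is known from very little material. Nobody knows what causes the variation.

The light microscope is fine for tooth length. For the edges, she should do the following.

1. Keep the radulae out of permanent mountant, then dry them and coat them with gold for scanning electron microscopy. Viewing at 15 kV works.
2. Take an overview of each, so that every close-up can be located relative to the working tooth.
3. Compare the working tooth's edge with those of the older teeth in the descending limb. Skipping these as worn could discard the evidence she needs.
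4. Where both states appear, record and illustrate both, with their positions. The spreadsheet needs room for this.
5. Where those teeth all look smooth, inspect every clean, intact edge visible in both the ascending and descending limbs, and state which were seen. Denticles are reported to occur irregularly, so even an unused tooth cannot stand for the others.

Most of her effort should go to the apparently smooth animals. One clear row of denticles proves that a slug makes them, whereas a few plain edges leave the matter open.

If the harbours differ, she should compare tooth tips, pericardium, dorsal sinuses and DNA before suggesting that they hold different species. I recommend going ahead with these changes, and entering any smooth score from slides alone as unconfirmed.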